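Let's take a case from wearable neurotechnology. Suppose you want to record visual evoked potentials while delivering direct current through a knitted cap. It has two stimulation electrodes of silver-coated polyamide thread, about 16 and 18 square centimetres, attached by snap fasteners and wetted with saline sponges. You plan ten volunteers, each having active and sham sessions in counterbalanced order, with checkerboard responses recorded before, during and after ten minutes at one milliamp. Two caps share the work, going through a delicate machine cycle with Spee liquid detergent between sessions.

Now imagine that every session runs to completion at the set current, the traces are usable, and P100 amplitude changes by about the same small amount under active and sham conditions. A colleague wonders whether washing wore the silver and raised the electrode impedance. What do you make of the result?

Your colleague's mechanism is real, since washing can abrade and tarnish silver-coated thread. But a current-controlled stimulator responds to higher impedance by raising its voltage, until it reaches its limit and flags a fault or stops. To explain a missing effect through underdosing, the wear would have had to prevent delivery of one milliamp. Every session ran to completion at the set current, so that didn't happen. The usable traces likewise argue against wear seriously compromising the recordings.

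Patchy silver could redistribute current within an electrode, but the saline sponge spreads it again, and the skull smooths it further. You would need a large loss of working area, or a substantial shunt, to change the cortical field much, and nothing here suggests either. With two shared caps and counterbalanced order, gradual ageing also shouldn't favour one condition. Checking the logged voltages against wash count is worthwhile for judging the caps' lifespan, but your interpretation doesn't hang on it.

I would read this as no detectable effect of this stimulation protocol on P100 amplitude. The small change common to both conditions most likely reflects habituation, alertness or time in the cap. Report the paired active-minus-sham difference in change from baseline with its confidence interval, because ten volunteers can leave a modest effect undetected. You have shown that the cap can deliver the current while you record usable evoked potentials, and washing is an unlikely explanation for the similar responses.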